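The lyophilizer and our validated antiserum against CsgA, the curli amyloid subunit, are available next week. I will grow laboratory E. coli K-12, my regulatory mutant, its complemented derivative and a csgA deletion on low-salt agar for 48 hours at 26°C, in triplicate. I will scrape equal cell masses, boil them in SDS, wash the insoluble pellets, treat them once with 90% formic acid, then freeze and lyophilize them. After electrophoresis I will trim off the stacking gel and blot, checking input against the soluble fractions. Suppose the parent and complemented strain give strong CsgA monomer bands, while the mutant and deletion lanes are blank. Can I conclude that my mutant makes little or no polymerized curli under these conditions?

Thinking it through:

Curli fibers survive boiling SDS, whereas unassembled CsgA dissolves, so the washed pellet is the right fraction for this question. Formic acid then breaks the fibers into monomers that can enter a gel. What I need to settle is whether a mutant with plenty of curli could still leave a blank lane.

Incomplete dissolution or reassembly could leave CsgA in the wells, where trimming the stacking gel would discard it. But strong parent and complemented bands would show that one acid treatment and the drying step release ample monomer. The mutation is regulatory, so the subunit itself is unchanged. To give a blank, its fibers would have to resist 90% formic acid almost completely in all three replicates while the same protein dissolved readily in neighboring tubes. Altered matrix might shift recovery somewhat, but I see no basis for such an absolute difference, especially as ordinary K-12 makes essentially no cellulose.

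Too little starting material could also weaken a band, but equal cell masses and the soluble fractions address that. Those fractions would not reveal a pellet lost during washing, although accidental loss is unlikely to strike every mutant sample and spare all six positive ones. The validated antiserum and blank deletion lane establish that the bands being compared are CsgA.

The mutant might instead secrete CsgA that fails to assemble and diffuses into the agar, or it might produce curli only after 48 hours. Either would affect an explanation of the mechanism, yet both would still mean that polymerized curli was scarce when the cells were harvested. Restoration by complementation ties that shortage to the intended mutation.

You can draw that conclusion with good confidence. The pattern would show that your mutant makes little or no polymerized curli under these conditions, and next week's experiment can proceed as described.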